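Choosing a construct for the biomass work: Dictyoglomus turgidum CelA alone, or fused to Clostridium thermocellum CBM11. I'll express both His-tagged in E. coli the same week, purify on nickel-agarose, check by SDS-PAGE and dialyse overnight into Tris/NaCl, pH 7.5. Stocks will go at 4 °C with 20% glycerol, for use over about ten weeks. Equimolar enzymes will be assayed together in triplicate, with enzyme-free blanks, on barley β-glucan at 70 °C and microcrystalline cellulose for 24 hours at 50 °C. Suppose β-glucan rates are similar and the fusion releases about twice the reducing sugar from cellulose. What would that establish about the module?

A reducing-sugar assay responds to new chain ends, along with any reducing material you add. Your blanks cover sugar from the substrate, glycerol is not a reducing sugar, and any buffer or protein contribution should be small and similar for both enzymes. If the module did nothing, you would expect similar release from cellulose as well as from β-glucan. A simple excess of active fusion enzyme should raise both, so the matching β-glucan rates argue against that explanation.

Storage deserves a thought, because the fusion could unfold or be clipped at its linker over ten weeks. However, both domains come from thermophiles, and the preparations are the same age, stored alike and assayed together. Clipping would turn the fusion into something like plain CelA, shrinking its advantage. To create a false doubling, CelA alone would have to lose about half its activity, which would show on β-glucan. A late gel would reveal clipping, but ageing is an unlikely source of your result. Differential survival during the 24-hour assay is also unlikely, since 50 °C is mild for a Dictyoglomus enzyme.

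The result would establish that adding CBM11 roughly doubles sugar release from microcrystalline cellulose under these conditions, without appreciably changing activity on soluble glucan. The likeliest explanation is that it holds the enzyme near the insoluble substrate, although you would need a binding assay to show that directly. I would take the fusion forward, and measure the size of the benefit on your actual biomass.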